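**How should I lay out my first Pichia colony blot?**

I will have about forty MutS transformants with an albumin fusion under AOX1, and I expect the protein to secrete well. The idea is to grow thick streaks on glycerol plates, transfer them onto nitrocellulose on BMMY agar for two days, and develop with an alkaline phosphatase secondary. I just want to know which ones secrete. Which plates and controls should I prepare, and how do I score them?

**Best answer**

Most people make a duplicate plate without methanol and treat whatever appears there as background, but that plate can be covered in real product. On buffered complex agar, dense patches of an albumin-secreting GS115 MutS strain stain just as heavily with no added methanol as with 1%. Your fusion may or may not follow suit. If it does, that comparison would have you discard good clones.

Make your negative control the same host carrying empty vector, and work as follows.

1. Include the empty-vector strain on each glycerol master, at the same density as the candidates, so that it ends up on every membrane.
2. Replicate onto membranes on three plates. Give one methanol, put a methanol-free plate beside it, and seal a second methanol-free plate for incubation somewhere without methanol.
3. After the same incubation time, wash off the cells and stain all the membranes together.
4. Take one photograph early in development and another late.
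5. Look at the empty-vector streak first. Host phosphatases leave a faint color with longer development, but a dark streak means you must sort out assay background before scoring.
6. Call a clone positive only if it is darker than that streak on its own membrane.

The three plates also tell you whether leaving out methanol is a usable control. If a clone exceeds background only on the inducing plate, it is. If the neighboring methanol-free plate stains but the isolated one does not, suspect vapor. If the isolated plate stains, the signal needs no added methanol and that control fails. A difference that shows in the early photograph and disappears in the late one means the stain is saturating.

Dark clones sometimes have no detectable product in liquid culture, so take your positives, including those dark on all three plates, into small cultures and run a Western blot on the supernatants.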